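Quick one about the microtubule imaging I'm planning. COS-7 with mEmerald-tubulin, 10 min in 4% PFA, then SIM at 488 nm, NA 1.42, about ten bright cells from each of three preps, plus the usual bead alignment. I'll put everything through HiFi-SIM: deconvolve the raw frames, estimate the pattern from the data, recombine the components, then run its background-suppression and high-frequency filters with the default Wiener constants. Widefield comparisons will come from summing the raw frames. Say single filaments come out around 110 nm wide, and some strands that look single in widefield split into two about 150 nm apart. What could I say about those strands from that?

A separation of 150 nm lies below the widefield limit here, roughly 220 nm, but comfortably above the 110 nm width of single filaments. Two neighbouring microtubules should therefore merge in the summed frames and show a clear dip in SIM.

The Wiener constants could in principle create structure, since they trade sharpness against noise and ringing. Ringing, however, gives weak flanking lines around a central peak, and HiFi-SIM's filtering is designed to suppress it. Dividing one filament into two comparable peaks would take a gross error, which should also affect other filaments of similar orientation and focus. Clean single filaments alongside only some split strands argue against that. Fixation in PFA alone can leave microtubules broken or beaded, but would not turn one into two parallel tracks.

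Those strands can reasonably be described as at least two closely spaced microtubules, about 150 nm apart in the image plane, that widefield could not resolve. Line profiles showing each branch about as bright as a nearby single filament would illustrate this well. The result establishes proximity in these fixed, expressing cells, without showing that the filaments are physically cross-linked.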